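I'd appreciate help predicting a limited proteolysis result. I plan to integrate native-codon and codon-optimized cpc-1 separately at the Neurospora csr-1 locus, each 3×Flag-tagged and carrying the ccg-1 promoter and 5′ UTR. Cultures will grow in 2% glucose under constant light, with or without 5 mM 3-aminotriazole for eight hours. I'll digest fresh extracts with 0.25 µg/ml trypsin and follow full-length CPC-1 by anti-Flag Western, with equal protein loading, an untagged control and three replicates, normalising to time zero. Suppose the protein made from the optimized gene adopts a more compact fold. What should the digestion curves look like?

I'm picturing two proteins with the same sequence, and so the same trypsin sites, differing in how accessible those sites are. A more compact fold should shield some of them, unless something else in the procedure dominates the loss of the band.

The tag is my first thought, because 3×Flag contains lysines, and clipping it would erase the signal even from an intact CPC-1 core. To flatten the comparison, that clipping would have to outrun cleavage everywhere else. But those lysines sit next to aspartates, which slow trypsin considerably, whereas a bZIP transcription factor offers many good sites in basic and flexible regions. The tag is also identical in both constructs. I'd expect it at most to narrow the gap.

Then I consider the ccg-1 promoter, which may raise expression above native levels, with codon optimization raising it further. Both constructs share the promoter and locus, and CPC-1 will still be a tiny fraction of the extract. Trypsin's workload is set by bulk protein, so at matched extract concentrations the fraction of CPC-1 cut per minute should barely depend on its abundance. Expression would have to cause substantial aggregation or change its binding partners to mislead, which I have no particular reason to expect from a single integrated copy. Normalising to time zero handles the starting difference, provided the bands are unsaturated.

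Finally, 3-aminotriazole starves cells for histidine, which could alter translation and CPC-1's interactions. It has no expected direct effect on trypsin, so comparing constructs within each condition deals with it.

I expect both curves to start at 100% and fall roughly exponentially, with the optimized protein falling more slowly, retaining more full-length signal at intermediate times and showing a longer half-life. That order should hold with and without 3-aminotriazole wherever the fold difference persists, although the size of the gap may vary.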